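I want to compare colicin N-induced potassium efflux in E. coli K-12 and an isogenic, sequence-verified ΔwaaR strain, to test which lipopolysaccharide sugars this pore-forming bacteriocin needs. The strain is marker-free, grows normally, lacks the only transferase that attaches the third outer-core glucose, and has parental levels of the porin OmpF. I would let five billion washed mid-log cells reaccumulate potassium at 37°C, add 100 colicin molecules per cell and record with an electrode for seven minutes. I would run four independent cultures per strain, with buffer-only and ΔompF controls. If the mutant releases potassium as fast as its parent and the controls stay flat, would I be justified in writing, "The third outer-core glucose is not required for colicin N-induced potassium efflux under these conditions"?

The claim is that efflux can occur without the third outer-core glucose, so it requires that the sugar be absent and that the signal reflect colicin action.

The deletion is sequence-verified and removes the only transferase that attaches this glucose, leaving no route for it to remain. Anything normally attached beyond it is lost too. That would complicate the interpretation of reduced efflux, but unchanged efflux would show that the glucose is dispensable regardless. The marker-free construction, normal growth and parental OmpF levels also weigh against wider disruption.

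The colicin must next bind the surface, cross the outer membrane and form a pore in the inner membrane. A shortened core might conceivably open an abnormal route, but it removes only the outermost residues and retains the inner core that chiefly stabilises the barrier. The flat ΔompF control would show that the preparation acts through the porin, rather than through a nonspecific contaminant.

Potassium could also leave through spontaneous leakage, which flat buffer-only traces would exclude. Cells that failed to reload, or that recaptured the released ion, would give a weaker signal rather than imitate rapid release. Five billion cells at roughly one femtolitre each and 0.2 M potassium hold about one micromole, which is readily measured in a few millilitres of low-potassium buffer.

Finally, a few pores can drain a cell, so 100 molecules per cell might conceal a modest loss of binding affinity. That would undermine a claim that the sugar contributes nothing to binding. It does not undermine the proposed sentence, which concerns only whether the sugar is required under these conditions.

None of these possibilities overturns the inference. Run the experiment as planned, and if the rates match across the four cultures with flat controls, the sentence is justified as written.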